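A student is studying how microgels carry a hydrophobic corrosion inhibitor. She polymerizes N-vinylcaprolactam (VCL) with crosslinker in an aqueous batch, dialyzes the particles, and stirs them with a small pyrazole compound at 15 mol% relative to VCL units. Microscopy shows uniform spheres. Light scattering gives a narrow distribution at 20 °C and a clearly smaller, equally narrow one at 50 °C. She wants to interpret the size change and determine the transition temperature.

**Question 1. Can she read the shrinkage as ordinary poly(VCL) collapse?**

Yes. Doubt about whether such particles contain VCL arises when a fast-reacting comonomer with hydrophobic groups near the backbone is present during batch polymerization. Short-spacer pyrazole methacrylamides at around 15 mol% can then form uniform particles almost devoid of VCL, with no thermal response. Her pyrazole was introduced after the network had been made and purified. It could not have affected which monomers joined the chains, and the matching percentage is irrelevant. Her network is crosslinked poly(VCL), so she needs neither an assay to prove VCL incorporation nor a revised addition schedule.

**Question 2. How should she determine the transition temperature?**

She should run a normal temperature ramp. First she dilutes the dispersion enough to avoid multiple scattering, noting the final inhibitor concentration. She then measures hydrodynamic diameter from 20 to 50 °C in steps of 1 or 2 °C, allowing equilibration and taking repeat readings at each step. The software must use the viscosity of water at each temperature, since size is calculated from diffusion. She plots diameter against temperature and takes the point of steepest decline as the transition. Along the way she checks that polydispersity stays low, because a rise in both size and polydispersity would suggest aggregation. Finally, she cools through the same steps to see whether the original diameter returns.

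**Question 3. What should she report, and what comparison shows the inhibitor's effect?**

She should give the transition temperature, the heating and cooling curves, and the volume swelling ratio, calculated as (D20/D50)³ from the diameters at 20 and 50 °C. Running the same program on an unloaded portion of the same microgel provides the reference, which should collapse near 32 °C. With concentration and medium otherwise matched, a reproducible difference between the curves can be attributed to the added inhibitor.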